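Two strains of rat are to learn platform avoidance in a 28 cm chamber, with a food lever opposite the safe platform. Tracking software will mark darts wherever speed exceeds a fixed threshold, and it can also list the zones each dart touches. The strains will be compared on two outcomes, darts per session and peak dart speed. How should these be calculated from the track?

Speed is the distance between successive positions divided by the frame interval. A dart is a run of frames above threshold, so the count is the number of runs, and each peak is the highest speed within its run.

Thresholding leaves out the surrounding track. That matters when zone labels are used to compare where rats go, because an extra second on each side can change the group differences. Here the outcomes are counts and peaks, and neither formula involves an origin or destination. Calculate both from the unextended darts and compare strains as usual.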